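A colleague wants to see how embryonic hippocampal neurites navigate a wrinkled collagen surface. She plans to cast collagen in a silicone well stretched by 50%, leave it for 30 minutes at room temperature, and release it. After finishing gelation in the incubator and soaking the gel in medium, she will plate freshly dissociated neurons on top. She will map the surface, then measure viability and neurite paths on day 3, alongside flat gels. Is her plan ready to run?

The neurons arrive only after the hold and the release are over. That matters because the same stretch and wait, applied with these neurons inside the collagen, leaves few alive by day 3, despite mostly live staining at two hours. For embedded cells in an aligned gel, one releases at about five minutes. It is still uncertain whether the long hold kills through stress on release or through time on the bench without medium, but her cells will experience neither.

Late release also buckles fibrils and wrinkles the surface. That would be a defect if she wanted straight, parallel fibrils, but wrinkles are what she is studying. She can therefore work in the ordinary way.

1. Coat the wells with 2 mg/ml dopamine hydrochloride in 10 mM Tris at pH 8.5. After two hours, rinse them and let them dry.
2. Stretch the test wells by 50%, leaving the wells for flat gels relaxed.
3. Fill both sets with ice-cold, neutralized collagen at 2.5 mg/ml.
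4. Wait the planned 30 minutes at room temperature, and release the stretched wells.
5. Complete gelation at 37 °C for 30 minutes, then cover the gels with medium.
6. Image each surface to record where the wrinkles lie and which way they run.
7. Plate neurons in medium at equal density on all gels, from a single suspension, and return them to the incubator.
8. On day 3, perform live/dead staining and trace neurites, comparing their paths with the surface maps and with growth on flat gels.

It is fine for the flat controls to share the long wait. With embedded cells, a shared wait could disguise a loss, but here both sets are empty during that time, and matching their handling makes the comparison fairer.

The plan is sound, and she should run it with the 30-minute hold as written.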